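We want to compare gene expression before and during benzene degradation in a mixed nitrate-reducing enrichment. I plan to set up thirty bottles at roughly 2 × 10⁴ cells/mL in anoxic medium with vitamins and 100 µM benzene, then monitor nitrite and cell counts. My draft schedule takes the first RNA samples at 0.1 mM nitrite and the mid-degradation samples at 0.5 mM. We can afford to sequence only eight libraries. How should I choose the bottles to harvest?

Choose them by measured benzene loss, because your schedule could spend all eight libraries on cultures that have yet to degrade any. Your 0.5 mM target corresponds to half the benzene if you assume ten nitrite per benzene. Yet in one enrichment diluted into this kind of medium, that much nitrite forms, with rapid growth, before benzene starts to fall. The transition may lie elsewhere in your culture, so locate it as follows.

1. Prepare three or four additional bottles with identical inoculum and medium but no benzene. Nitrite that rises equally in these is background. Include sterile benzene bottles to reveal losses through stoppers and sampling.

2. Measure starting benzene by gas chromatography in every fed bottle. Repeat about weekly, together with nitrate and colorimetric nitrite.

3. Plot nitrite formed against nitrate consumed for each bottle. In the known pattern, nitrate first falls without nitrite appearing, the two then change one-for-one, and nitrite slows as degradation begins. Ignore the low ratio at the very start.

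4. When you see the later slowdown or any benzene decline, sample that bottle every day or two. Confirm a continuing loss beyond that in the sterile bottles.

5. Harvest four bottles for the earlier group while nitrite is rising and benzene is unchanged. Collect enough cells for extraction, and preserve the RNA immediately.

6. Harvest four for the degradation group when chromatography shows about 30 to 60% consumed and benzene still falling. Don't estimate this from nitrite above a baseline, which can understate consumption severalfold and make you harvest too late.

7. Let each bottle reach its stage on its own date. Identical bottles can finish within four weeks or remain unstarted after a month, and a high cell count cannot tell you which you have.

Send a sample for sequencing only when its own benzene record places it in the intended group.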